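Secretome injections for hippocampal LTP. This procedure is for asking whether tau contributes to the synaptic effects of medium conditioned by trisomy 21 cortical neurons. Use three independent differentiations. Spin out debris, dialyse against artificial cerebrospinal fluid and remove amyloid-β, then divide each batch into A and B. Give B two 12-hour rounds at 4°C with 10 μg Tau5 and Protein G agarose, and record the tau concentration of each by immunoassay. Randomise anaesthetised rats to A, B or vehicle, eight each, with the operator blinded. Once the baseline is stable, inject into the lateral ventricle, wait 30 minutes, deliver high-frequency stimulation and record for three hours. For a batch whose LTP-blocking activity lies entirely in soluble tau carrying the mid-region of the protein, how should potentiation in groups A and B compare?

Tau5 binds the mid-region of tau, so it captures both the full-length protein and fragments that retain this region. Protein G agarose then carries the complexes out of solution, and the second round collects most of what the first missed. Portion A keeps its tau, while the immunoassay should show little left in B.

Only B spends 24 hours with antibody and beads, so it could also lose activity through adsorption or decay. For that to alter the comparison here, the handling would have to remove some other active factor, and this batch has none. Any tau lost non-specifically merely adds to the intended depletion. A mock-depleted portion becomes useful when the active factor is unknown.

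Group B should therefore potentiate much more than group A. In A, any initial rise in the field EPSP should decay towards baseline over the three hours. In B, provided the immunoassay confirms thorough depletion, LTP should persist at about the level seen with vehicle.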